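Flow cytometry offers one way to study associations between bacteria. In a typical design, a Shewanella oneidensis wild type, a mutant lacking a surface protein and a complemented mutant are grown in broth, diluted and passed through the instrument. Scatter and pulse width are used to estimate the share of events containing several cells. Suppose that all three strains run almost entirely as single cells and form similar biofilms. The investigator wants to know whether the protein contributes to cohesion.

Counts made in dilute suspension record only those attachments that form unaided and survive handling. Cells that cohere only after close packing can therefore pass through a cytometer singly, just as they would stay suspended in a standing tube. Biofilm assays leave the question open because they require attachment to a surface. The remedy is to impose contact and then measure escape from it.

Bring late exponential cultures of all three strains to an OD600 of 0.5 with growth medium. Pellet 5 mL of each in identical 15 mL tubes (about 3,200 × g, 5 minutes, 4 °C). Although cytometry preparation normally continues with decanting and resuspension, do neither, because the unbroken pellet is the specimen.

Transfer the tubes to a roller turning at 33 rpm at room temperature. After 0, 30, 45, 60, 90 and 120 minutes, withdraw 300 µL from the top, dilute it by a fixed factor, and read its OD600 in a cuvette. Finish by resuspending each tube fully, since differences in total OD warn of unequal growth or lysis. Carry out three or more independent experiments, accompanied by four-hour settling tests.

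Summarize each time course by its trapezoidal area:

AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2

Compare strains using one-way ANOVA followed by Tukey's test, with each experiment supplying one replicate. If the protein aids cohesion, the mutant should give a larger area, and complementation should reduce it. Packing and tube adhesion can also affect release, so this pattern cannot demonstrate direct binding, bond strength or ecological function. Accept a negative result only when surface display is verified and the confidence interval for the difference falls inside a predefined margin. Report each assay separately.

Experience with this method is limited, and typical effect sizes are unknown. Begin by finding a spin and sampling schedule that spread the control's dispersal across several readings.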